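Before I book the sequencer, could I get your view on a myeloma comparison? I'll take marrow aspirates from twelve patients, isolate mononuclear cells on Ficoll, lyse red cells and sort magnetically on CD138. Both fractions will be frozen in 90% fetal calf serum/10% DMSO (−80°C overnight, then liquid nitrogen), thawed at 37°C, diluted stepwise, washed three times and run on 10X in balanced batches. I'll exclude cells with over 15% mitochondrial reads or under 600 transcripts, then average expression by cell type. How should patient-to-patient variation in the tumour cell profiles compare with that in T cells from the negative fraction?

The first thing I notice is that you're freezing plasma cells, which tolerate it less well than T cells do. You'll probably lose more of them, and the survivors may show some stress transcripts. Could that blur the differences between patients, or manufacture them? It would have to shift the averaged profiles about as much as the tumour biology does, and I can't see that here. You sort before freezing, so CD138 loss on thawing won't affect selection. Every sample gets the same handling, the batches are balanced, and your filters remove the worst-damaged cells. What remains should be a modest, largely shared shift in things like immediate-early and heat-shock genes.

Against that, each myeloma is its own clone, with its own immunoglobulin genes, copy-number changes and often a translocation driving something like CCND1, NSD2 or MAF. Those produce large differences, some nearly on or off, that a thaw won't erase. Even with immunoglobulin genes set aside, the tumours should remain distinct. T cells, meanwhile, run much the same programmes in everyone. Their averages will vary somewhat with the balance of naive, memory and cytotoxic cells, but far less.

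So I'd expect clearly greater patient-to-patient variation in the tumour profiles. Myeloma cells should form mostly separate clusters for each patient, while T cells should largely mix across patients and group by subtype. I'd go ahead and book it.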